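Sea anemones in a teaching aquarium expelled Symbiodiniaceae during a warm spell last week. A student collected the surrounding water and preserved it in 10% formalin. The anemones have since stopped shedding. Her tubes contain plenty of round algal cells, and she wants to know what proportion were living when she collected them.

**Can she score the cells by shape?**
That would probably overestimate the living proportion, since dead symbionts can remain round.

**What should she do with preserved material?**
She should apply 0.16% trypan blue for five minutes. Even after formalin, symbionts fixed alive reportedly stay golden-brown, while those already dead turn blue. The living proportion is brown/(brown + blue).

**How can she check this?**
Support is thin, so she should fix, store and stain healthy and heat-killed symbionts like her samples. They should appear brown and blue respectively. Only if they fail to separate should she report intactness instead.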